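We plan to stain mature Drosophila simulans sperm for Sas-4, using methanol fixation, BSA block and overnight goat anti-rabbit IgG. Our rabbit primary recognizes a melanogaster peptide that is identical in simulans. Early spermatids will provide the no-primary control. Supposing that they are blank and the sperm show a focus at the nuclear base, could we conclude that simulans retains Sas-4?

Recognition across species would be most people's worry, but the identical peptide makes failure unlikely.

I'm more concerned that your blank comes from a different developmental stage. As cells remodel, they can acquire sites that hold a detection reagent directly, and a younger cell won't reveal them.

In D. melanogaster, most tested goat and donkey IgG secondaries label the mature sperm's centriolar region without primary, while early spermatids can stay clean. That would reproduce your whole result with no Sas-4 present. The cause is unknown, so for simulans this is only a suspicion, but you couldn't yet claim retention.

Put the secondary alone on mature simulans sperm, with identical incubation and imaging. If the nuclear base is blank, keep your goat antibody. If it lights up, try an alpaca VHH or chicken IgY secondary, since the few tested are clean in melanogaster, and check it the same way. In either case, run matched nonimmune rabbit IgG on mature sperm, and confirm the focus with tagged Sas-4 before reporting that it persists.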